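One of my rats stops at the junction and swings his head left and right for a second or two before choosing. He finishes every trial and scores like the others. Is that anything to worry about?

No, that's normal. It's called vicarious trial and error, and rats have been known to do it at choice points since the 1930s. It is generally read as deliberation, and it tends to be most common early in learning, on difficult choices and after a rule change. It often fades as the task becomes routine, though some rats always do more of it than others.

Since he finishes every trial and scores like the rest, keep running him as usual. Let him take his time, and stay still and in the same place while he decides, so that you don't cue him. Use a fixed definition of a choice, such as all four paws inside the arm, so that a look never counts as an entry. If you analyze latency, his pauses will add a little to it, and if you record video, keep it, because head sweeps can be a useful measure in their own right.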